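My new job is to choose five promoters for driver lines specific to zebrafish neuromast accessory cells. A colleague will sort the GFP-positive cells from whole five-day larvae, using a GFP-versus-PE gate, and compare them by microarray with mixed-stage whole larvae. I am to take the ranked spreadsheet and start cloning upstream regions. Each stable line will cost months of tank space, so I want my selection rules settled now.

Cloning straight from the first five rows could leave me raising pancreas drivers. Pancreatic enzymes can dominate this sort of ranking despite the gate, while real accessory-cell markers lie around positions 100 to 150 or further down. The whole-larva denominator also masks genes shared with other tissues, so a modest ratio does not show that my cells lack a transcript.

I will ask for a pilot sort and measure elastase 2 and a known accessory-cell gene by qPCR, alongside whole five-day larvae and the mixed-stage RNA. Should elastase be enriched against the mixed stages alone, we will use the five-day reference. Should it be enriched against both, a narrower gate is worth trying if nontransgenic siblings give gated events, and removing the viscera if they do not. I would accept either change only if it lowers elastase and preserves the known gene.

On the spreadsheet, I will label genes by tissue, set aside any pancreatic block and sample at least 150 rows, taking the positions of known restricted markers as a provisional guide to going deeper. More qPCR on sorted RNA cannot show which cells made a transcript. No promoter gets cloned until whole-mount in situ hybridization puts its gene in the accessory cells.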